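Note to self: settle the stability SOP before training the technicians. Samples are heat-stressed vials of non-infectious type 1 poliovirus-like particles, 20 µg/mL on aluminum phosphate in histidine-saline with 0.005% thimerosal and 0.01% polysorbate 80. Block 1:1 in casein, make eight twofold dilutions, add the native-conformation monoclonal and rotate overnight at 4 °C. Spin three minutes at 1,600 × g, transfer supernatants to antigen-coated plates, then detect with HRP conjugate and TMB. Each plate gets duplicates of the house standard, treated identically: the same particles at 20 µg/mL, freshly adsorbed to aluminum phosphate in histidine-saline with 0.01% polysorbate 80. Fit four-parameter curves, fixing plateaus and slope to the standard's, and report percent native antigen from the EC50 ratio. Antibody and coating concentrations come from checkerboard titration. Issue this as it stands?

We are measuring how much antibody the sample removes, so anything else that lowers the plate signal will be reported as native antigen. Could the alum do that? It is matched in the standard, assuming equal aluminum content, and casein limits nonspecific binding. Particles that desorb and escape the spin still occupy antibody, so they still compete. Fixing the plateaus and slope is reasonable if the curves really share a shape.

The unmatched ingredient is thimerosal. At 0.005% it is about 120 µM, or 60 µM after blocking. We needn't worry much about HRP, because the usual wash precedes the conjugate. Thimerosal is also known to damage native poliovirus antigen, but damage inside the vial is a real loss that we want to measure.

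However, thimerosal is soluble, so it travels with the supernatant onto the coated plate, where we rely on that same native epitope. Is there enough to matter? If we assume a typical coating of 1 µg/mL, we have at most about 10 nM of capsid protomer. Even a further 256-fold dilution leaves about 240 nM thimerosal, and the top wells have an excess of thousands. Casein has few free thiols, so we cannot count on it to mop this up. What these amounts leave out is speed: an hour or two on the plate may do very little. But nothing here establishes that, and a checkerboard in ordinary diluent would not reveal it.

If the coating is damaged, less antibody binds, and the effect fades with dilution just as real competition does. We would risk overstating native antigen, especially in the most degraded vials, while the constrained fit still returned a plausible number. Adding thimerosal to the standard is no clean remedy, since it could damage our reference overnight.

So we should hold the SOP for one check. We run antigen-free alum formulation, with and without thimerosal, through the entire dilution series and procedure. If both stay flat at the antibody-only signal, we issue it unchanged. If thimerosal lowers the signal, we must eliminate that carryover effect before training. I am confident the check is worth two days, though the interference itself remains only a risk.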